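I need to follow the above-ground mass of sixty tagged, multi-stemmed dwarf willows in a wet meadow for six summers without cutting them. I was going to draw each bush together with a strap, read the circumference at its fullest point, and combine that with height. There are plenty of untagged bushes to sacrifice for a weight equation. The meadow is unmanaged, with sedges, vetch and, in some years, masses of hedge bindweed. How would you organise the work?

First choose a measurement you can still take in the worst bindweed summer. Climbers wind through a bush and lash its branches together. Your strap would include their stems and foliage, making the willows seem to gain mass in weedy years and lose it afterwards. Unwinding them can strip leaves and snap twigs from the bushes under study. An equation built on clean specimens will reveal neither problem.

1. Measure height, H, and the circumference, c, around all stems just above their common base. Try 2–3 cm up, mark the level, and pass the tape beneath any climbers.
2. Leave the crowns as they are and note climber cover.
3. Measure untagged bushes of all sizes identically, then harvest them and weigh only the willow.
4. Fit ln(mass) = a + b ln(H × c), comparing it with H × c² and height alone.

Accept a somewhat poorer equation if its inputs stay comparable between summers. I am reasoning by analogy from field experience with mussel-bound seaweed, so verify in your first season that the bases are accessible and that repeated readings agree.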